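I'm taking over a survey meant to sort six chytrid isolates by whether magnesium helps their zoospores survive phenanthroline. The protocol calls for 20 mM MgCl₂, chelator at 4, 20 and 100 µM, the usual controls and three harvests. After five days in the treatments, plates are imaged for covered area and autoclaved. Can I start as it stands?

We want one property but are scoring something that takes two: the spores have to be alive and also growing. A stricter test than the question calls for will throw out true positives. It reminds me of overlap scores in microscopy, which miss a protein recruited to an organelle if it settles alongside instead of on top.

Metal can hold chelator-treated spores alive but arrested, and those would look like dead ones by area. I could file a protected isolate as unresponsive and then autoclave the evidence.

I can't predict which isolates will do this, so all get an extra stage. After imaging on day 5, I'll change every well to 1 mL of plain medium, spinning down and returning unattached spores. I'll reimage on day 9, later for slow growers, and classify each isolate against its own chelator-only wells, handled identically.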